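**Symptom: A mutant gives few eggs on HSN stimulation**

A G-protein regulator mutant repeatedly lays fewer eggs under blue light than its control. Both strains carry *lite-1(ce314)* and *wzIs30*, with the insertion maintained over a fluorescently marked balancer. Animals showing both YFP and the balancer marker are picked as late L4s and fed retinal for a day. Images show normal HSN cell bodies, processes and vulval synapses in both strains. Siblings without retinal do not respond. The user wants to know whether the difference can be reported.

**Cause to consider:** Low counts can arise when *wzIs30* is homozygous, because two copies disturb HSN development in some worms. A sensitive mutant may suffer more than its control. The remedy in that case is to assay daughters of transgene-homozygous males and matching nontransgenic hermaphrodites.

**Assessment:** That cause does not apply. An animal with both markers has the insertion on one chromosome and the balancer on its homolog, so the tested worms already have one copy. Both groups share the balancer, and their HSNs look normal. No additional cross is needed.

**Action:** Continue selecting for both markers, with the usual checks that the balancer is intact. Score about 20 animals per group during 60 seconds of blue light, using the same illumination and retinal batch. Retain zeros in the analysis, and report latency and the nonresponding fraction with the counts. State that the mutation reduces HSN-evoked egg laying without visible HSN defects. Use cell-specific rescue if you also need to establish where the gene acts.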